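When is a negative merely early? I have been reading that in mice vaccinated with a vector carrying a tumor self-antigen, killer T cell responses can build for weeks beyond the antiviral peak, possibly because their precursors are rare. Screening at that peak can discard a useful antigen.

Likewise, marrow cultures are usually harvested for dendritic cells after a week. Granulocyte-monocyte progenitors look barren then, but peak after the second week, probably because they have more stages to cross. Both timetables belong to a quick responder and make a slower one look incapable.

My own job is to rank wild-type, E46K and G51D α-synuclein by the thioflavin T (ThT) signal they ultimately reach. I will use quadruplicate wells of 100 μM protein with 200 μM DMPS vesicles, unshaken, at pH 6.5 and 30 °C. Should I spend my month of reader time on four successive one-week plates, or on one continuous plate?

A week fits wild type, which settles within a day, as the early harvest fits quick progenitors. The mutants are my latecomers, and four short plates would just underestimate them four times. For unknown reasons, they can spend 200–300 h flat or on false plateaus, then outshine wild type 50-fold or more.

I will run one plate holding independent preparations, recording at least 400 h and allowing 600 h. Unlike those harvests, my measurement needs a gain fixed beforehand, so wild type's plateau goes below 1% of range. Because structure shifts even while ThT is level, I will take a starting circular dichroism spectrum, then spectra and electron micrographs from spare wells at 200, 400 and 600 h.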